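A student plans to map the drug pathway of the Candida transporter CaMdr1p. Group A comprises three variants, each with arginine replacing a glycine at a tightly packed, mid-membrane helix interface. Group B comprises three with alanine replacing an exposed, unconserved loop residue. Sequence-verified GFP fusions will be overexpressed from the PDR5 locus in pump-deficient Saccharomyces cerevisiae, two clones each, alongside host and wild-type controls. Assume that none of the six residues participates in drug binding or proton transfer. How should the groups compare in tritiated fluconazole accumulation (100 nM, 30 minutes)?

Glycines at tight helix interfaces allow packing that larger side chains cannot. Arginine adds both bulk and a charge in the middle of the membrane, so Group A proteins are likely to misfold and be retained in the endoplasmic reticulum or degraded. Any that reach the surface may be unable to change conformation properly. Overexpression will not repair this, and sequence verification says nothing about folding. Alanine at exposed, unconserved loop positions should usually be tolerated.

Group A should therefore accumulate much more fluconazole, probably approaching the pump-deficient host, while Group B should stay low, near the wild-type transporter control. This difference would arise even though none of the residues binds drug or transfers protons, so it cannot place the glycines on the drug pathway.

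She should examine GFP localisation and quantify the transporter in plasma membrane fractions. Reduced surface protein would indicate a folding or trafficking defect, while normal levels would still leave disrupted helix packing as an explanation.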